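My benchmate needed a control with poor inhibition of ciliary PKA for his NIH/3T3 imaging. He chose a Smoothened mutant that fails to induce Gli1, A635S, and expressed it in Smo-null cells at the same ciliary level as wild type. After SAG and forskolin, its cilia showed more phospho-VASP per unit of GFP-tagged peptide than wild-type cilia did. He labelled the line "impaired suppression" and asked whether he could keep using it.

He can. Choosing a control from failed transcription alone goes wrong with a mutant such as W622A/R632A/R633A, which loses Gli1 induction but still suppresses this reporter. That is why each readout needs its own prediction and measurement. His mutant, however, is A635S, which is designed to make the pseudosubstrate phosphorylatable and does weaken suppression. He has also measured both outcomes, so the label stands. Because findings differ between laboratories, he should check the line against wild-type and null cells in later runs, without expecting it necessarily to match the null.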